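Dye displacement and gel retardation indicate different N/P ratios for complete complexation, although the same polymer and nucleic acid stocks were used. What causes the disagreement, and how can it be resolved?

The two assays usually disagree because they measure different things. A gel shows when the nucleic acid stops migrating, through charge neutralisation or increased size. Dye displacement shows when it becomes inaccessible to dye, which depends on condensation and competition for binding. A modest gap, such as N/P 1.5 versus 2.5, is normal.

For a larger gap, consider these causes, likeliest first:

- The conditions differ. TAE and TBE run near pH 8.3, where weakly basic polymers lose charge, and dilution and the electric field can separate weak complexes. The gel then needs more polymer. Try a running buffer nearer the formulation pH.
- The endpoints are defined differently. A faint band can vanish well before fluorescence levels off, and many polymers never displace all the dye. Quantify the free band by densitometry and compare fitted midpoints, letting the plateaus float.
- The dye affects the result. Loose complexes can stay in the well yet admit dye, and tightly binding dyes resist displacement, so the dye assay needs more polymer. Use less dye and keep the order of addition fixed.
- The complexes were prepared differently. Plate assays are often much more dilute, which disfavours weak binding. Match concentration, salt, mixing and incubation time.

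The quickest test is to split one set of samples between both assays. Prepare N/P 0, 0.5, 1, 1.5, 2, 3, 5 and 10 at 20 µg/mL nucleic acid, incubate for 30 minutes and load about 200 ng per lane. Use glycerol for loading, since the SDS in some loading buffers releases nucleic acid. Add dye to the remainder and read against polymer-plus-dye blanks matched to each ratio. Some polymers quench ethidium themselves, so a dye-only blank can make exclusion look complete too early.

If the gap closes, preparation or blanking was responsible. If it persists, report both values as the ratios for complete retention and maximal dye exclusion, and start formulation work at or slightly above the higher one. If you need the actual unbound fraction, pellet the complexes and assay the supernatant, bearing in mind that small particles may need ultracentrifugation.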